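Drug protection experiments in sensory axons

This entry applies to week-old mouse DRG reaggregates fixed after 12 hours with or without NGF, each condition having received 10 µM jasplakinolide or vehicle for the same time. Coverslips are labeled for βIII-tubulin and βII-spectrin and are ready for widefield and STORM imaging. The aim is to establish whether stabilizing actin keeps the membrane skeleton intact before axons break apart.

1. Measure spectrin's presence separately from its spacing, in axons picked with the spectrin channel hidden. Jasplakinolide keeps most regions periodic but strips others, whereas deprivation leaves spectrin present and disordered. One score confuses these outcomes.

2. Stay on single axons thinner than 700 nm, at least about 3 mm from the somata and 40 µm from the tip. Proximal stretches appear weakly periodic even when healthy. Evidence is sparse, so check fed controls.

3. Register and binarize the widefield channels, then thin tubulin to unbroken centerlines. Occupancy is the fraction of centerline length positive for spectrin. Vary your background-derived threshold to confirm that the group ranking holds.

4. Autocorrelate STORM profiles in consecutive 1,900 nm segments with 10 nm bins, averaging per axon. The peak near 190 nm minus the trough near 95 nm measures order. Calculate it with and without empty segments, since absence can mimic disorder.

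5. Inspect tubulin at each gap to exclude breaks and defocus.

6. Report both scores for all four groups. Drug-induced loss is documented only narrowly, so estimate it from your fed, treated cultures.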